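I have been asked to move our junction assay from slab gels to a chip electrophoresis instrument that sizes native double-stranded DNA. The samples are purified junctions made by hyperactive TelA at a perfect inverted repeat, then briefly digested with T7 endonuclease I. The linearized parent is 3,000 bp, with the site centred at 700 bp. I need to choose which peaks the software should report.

If I set windows only at the textbook sizes of 1,400, 3,000 and 4,600 bp, I will probably miss most of the product. These junctions mostly come apart into lone arms, as if cut on every strand, whichever instrument reads them. My main windows therefore belong at 700 and 2,300 bp. I will keep all five for asymmetric centres too, since those can go either way. The supporting evidence is only qualitative, so I will check my own traces against undigested junction and nuclease-treated parent DNA.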